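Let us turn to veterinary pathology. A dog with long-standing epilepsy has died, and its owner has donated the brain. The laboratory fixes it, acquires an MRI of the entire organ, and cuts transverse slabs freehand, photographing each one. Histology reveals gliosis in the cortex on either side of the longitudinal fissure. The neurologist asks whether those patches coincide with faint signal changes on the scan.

Those patches border the fissure, which can open or close while the hemispheres apparently slip fore and aft. One cut then maps to different scan depths, defeating any single gently bent surface.

Instead, align the photograph separately to left and right 3D masks. Conclude each alignment by jointly adjusting sparse in-plane and depth displacements, then fade one mapping into the other at the midline. Leave more than 3 mm for depth, since human tissue can need about double that. The evidence for blending is visual and human, so verify canine fits with independent landmarks.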